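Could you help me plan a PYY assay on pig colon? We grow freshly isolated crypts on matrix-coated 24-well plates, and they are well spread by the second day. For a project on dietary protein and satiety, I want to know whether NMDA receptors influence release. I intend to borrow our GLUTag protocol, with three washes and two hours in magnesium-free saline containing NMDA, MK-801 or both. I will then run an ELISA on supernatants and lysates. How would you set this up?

Keep Mg²⁺ in every wash, and in the stimulation too unless a pilot shows that your crypts stay attached with less. Omitting it unblocks NMDA receptors, but established crypts can lift rapidly in a buffer that GLUTag cells tolerate. Integrins probably explain this, since they need Mg²⁺ to grip matrix and calcium substitutes poorly. The warning rests on one laboratory's unquantified observation, so these workarounds need checking in pig cultures.

1. Prepare saline containing, in mM, 138 NaCl, 4.5 KCl, 4.2 NaHCO₃, 1.2 NaH₂PO₄, 2.6 CaCl₂, 1.2 MgCl₂ and 10 HEPES, at pH 7.4. Add 1 mM glucose, 0.1% fatty-acid-free BSA and 10 µM glycine.

2. Take spare wells through all the handling and the full two hours, incubating at 1.2, 0.6, 0.3 or 0.1 mM Mg²⁺. Count crypts in the same fields before and afterwards. Measure LDH leakage, basal PYY release and the forskolin/IBMX response, then adopt the lowest concentration that behaves like 1.2 mM.

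3. Compare vehicle, NMDA, MK-801 and both drugs together. Pilot 300 µM supplemental glycine as well, because the antagonist's effect may depend on it. Release could move in either direction.

4. If no reduction in Mg²⁺ is tolerated, try easing the block by modest KCl depolarization. Include matched KCl controls, since this itself releases hormone. GLUTag cells are a poor fallback for PYY.

5. Check attachment in every run, spin the supernatants to remove floating cells, and calculate percentage secretion from hormone amounts as 100 × supernatant / (supernatant + lysate). Losing half the lysate nearly doubles a small percentage, so distrust any rise accompanied by missing crypts or less total PYY.

6. Interpret a flat response cautiously. At −60 mV, a neuronal approximation leaves only about 7% of channels unblocked in 1.2 mM Mg²⁺, so functional receptors could go undetected.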